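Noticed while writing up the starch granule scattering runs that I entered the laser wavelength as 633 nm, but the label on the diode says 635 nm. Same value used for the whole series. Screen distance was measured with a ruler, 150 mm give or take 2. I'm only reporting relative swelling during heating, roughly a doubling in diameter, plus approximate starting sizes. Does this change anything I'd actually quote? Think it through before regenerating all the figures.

No, nothing you'd quote changes meaningfully, and you don't need to regenerate the figures.

1. The swelling ratios are unaffected. Size obtained from a scattering angle is proportional to wavelength, so the same factor appears in the starting and swollen diameters and cancels. A doubling is still a doubling.

2. The absolute sizes are low by about 0.3%, since 635/633 is 1.003. A granule reported as 20.00 µm would become 20.06 µm, which disappears in an approximate size. Any q values are high by the same fraction, too little to notice on a plot.

3. The ruler matters more. Your 2 mm in 150 mm gives about 1.3% uncertainty in size, four times the wavelength error, and the natural spread of granule sizes will be much larger again.

The label itself is only nominal, as diodes commonly sit a few nanometres from their stated wavelength and drift slightly with temperature.

Quote starting sizes to two significant figures, and give the laser as nominally 635 nm in the methods. Leave a note with the analysis that these runs were processed with 633 nm, so anyone reproducing them gets the same numbers, and update the value for next time.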